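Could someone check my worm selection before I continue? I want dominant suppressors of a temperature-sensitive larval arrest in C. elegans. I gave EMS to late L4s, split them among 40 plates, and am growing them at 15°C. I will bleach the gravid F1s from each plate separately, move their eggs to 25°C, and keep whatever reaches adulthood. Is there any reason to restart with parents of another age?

No, carry on. Treating at about L2 matters when you pick mutants by their F1 phenotype. EMS lesions can become fixed several divisions late, so older parents can produce apparently mosaic F1s that look suppressed but transmit nothing.

Your selection starts with the eggs of those F1s, which are the F2. Their suppressors have already come through the F1 germline, whether they are dominant or recessive, so L4 treatment is fine. Retest the survivors' progeny at 25°C as usual, and count one independent line per original plate.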